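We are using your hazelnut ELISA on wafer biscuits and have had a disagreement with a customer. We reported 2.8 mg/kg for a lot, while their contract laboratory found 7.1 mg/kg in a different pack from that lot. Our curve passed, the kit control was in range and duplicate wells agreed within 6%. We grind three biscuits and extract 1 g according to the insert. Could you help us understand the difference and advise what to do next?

The likeliest explanation is uneven hazelnut distribution, since cross-contact often varies greatly between packs. Your duplicate wells show good pipetting, but cannot show that three biscuits represent the lot. Next likeliest is a method difference, as kits vary in calibration and response to roasted hazelnut.

First, confirm that both results use the same units. Hazelnut is roughly 15% protein, so reporting protein versus whole nut matters greatly.

Then finely grind several whole packs together, chilled to prevent smearing, and have both laboratories extract three portions. Exchange the original homogenates too, if available. Agreement on shared material points to sampling, while scattered portions suggest inadequate grinding. If a consistent gap remains, compare recovery on a baked hazelnut reference material containing a few mg/kg, since recovery at higher levels may not hold that low.

Meanwhile, treat both results as positive and assess the lot using the higher one.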